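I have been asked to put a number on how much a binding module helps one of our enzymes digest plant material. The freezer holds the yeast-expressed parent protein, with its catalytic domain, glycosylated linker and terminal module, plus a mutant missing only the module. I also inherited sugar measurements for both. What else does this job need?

Those measurements come from whole proteins meeting biomass, so my mutant's yield includes whatever its dangling linker does. That could hurt it and flatter the module. Labs disagree on this, so I must test ours.

I'll also express the catalytic domain alone, keeping a few residues after the final helix to protect stability. Then I'll titrate all three and find the molar doses giving equal sugar. Dividing the bare domain's dose by the parent's gives my net benefit. Dividing the old mutant's dose by the bare domain's exposes any linker penalty. I'll report both.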